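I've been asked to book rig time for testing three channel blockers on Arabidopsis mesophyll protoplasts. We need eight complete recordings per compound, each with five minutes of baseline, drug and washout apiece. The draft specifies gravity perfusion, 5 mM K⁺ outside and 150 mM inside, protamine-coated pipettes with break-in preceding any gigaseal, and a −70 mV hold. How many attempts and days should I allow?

The count depends on how long cells last, and they will spend nearly all that time at a standby setting inherited from another way of recording. If a preparation tolerates its standby condition poorly, long experiments suffer most. Adding replicates then repeats the loss, and leaves a dataset drawn from unusually hardy survivors.

Our standby is −70 mV without an established gigaseal. In these protoplasts, that often leads to a progressively larger inward current and then cell loss. I'd be short of washouts, and the drift could make a blocker of inward current look too weak. The reason isn't known, and the one laboratory behind the observation gives no survival rate that I could budget from.

I'll amend the draft before booking. The command will be 0 mV before contact, during settling, and for 20–30 seconds between sweeps, with negative voltages confined to brief pulses. K⁺ channels will stay open, so I won't use ordinary leak subtraction. Because the current usually falls and stabilizes within ten minutes at zero, I'll allow about 25 minutes per successful cell, or ten hours for all 24, plus setup and failures. A pilot day holding at 0 mV should give me the success rate for booking the rest.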